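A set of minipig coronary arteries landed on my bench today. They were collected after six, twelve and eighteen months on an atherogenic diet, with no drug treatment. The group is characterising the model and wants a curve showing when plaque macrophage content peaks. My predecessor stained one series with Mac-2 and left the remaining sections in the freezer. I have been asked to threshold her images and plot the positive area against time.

That plot would blend two things: how many macrophages are present, and how many of them express galectin-3, the Mac-2 antigen. In mice the expressing share declines steeply with plaque age, and lipid-directed interventions such as statins or, in rabbits, cholesterol withdrawal push it up. My curve could turn downward while macrophages are still accumulating, putting the peak too early. The evidence comes from small groups in other species, so I need to check this in our pigs.

The main curve must come from a broader marker. I will validate a CD68 antibody on pig tissue, then combine it with galectin-3 and DAPI on three to five sections per animal, counting each plaque in full. I will look for actin overlap as well, because some CD68-positive cells may derive from smooth muscle.

A second graph will show, pig by pig, the doubly labelled cells divided by all CD68-positive cells. If that fraction stays high and steady at all three ages, the old images are a fair proxy. Otherwise I will label them simply as Mac-2-positive area.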